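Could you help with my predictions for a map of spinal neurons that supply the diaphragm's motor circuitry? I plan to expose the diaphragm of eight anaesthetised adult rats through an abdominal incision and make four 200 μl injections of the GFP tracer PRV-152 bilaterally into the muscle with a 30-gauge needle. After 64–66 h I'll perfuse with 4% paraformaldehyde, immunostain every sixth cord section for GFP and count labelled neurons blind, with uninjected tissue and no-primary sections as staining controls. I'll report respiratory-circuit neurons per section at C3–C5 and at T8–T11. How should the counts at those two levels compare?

Expect substantial labelling at both levels, with T8–T11 possibly rivalling or exceeding C3–C5. You won't be able to report the thoracic cells as respiratory neurons.

Tracer confined to the diaphragm should give a cervical predominance, because the phrenic motor neurons and many of their associated interneurons lie at C3–C5. Thoracic labelling would be sparser, coming from connected interneurons and the sympathetic supply to the muscle's vessels.

The question is whether it stays confined, and at your volume it won't. A rat diaphragm is roughly a millimetre thick and cannot retain 200 μl at one site. Much of the 800 μl will spill onto the liver, stomach and intestine. Their sympathetic nerves lead back through the coeliac and neighbouring ganglia to preganglionic neurons concentrated in the middle and lower thoracic cord. Your 64–66 h is long enough to label those cells and some of their interneurons. Their GFP will be real, so neither the staining controls nor blind counting will expose the mistake.

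Reduce the injections to a few microlitres each, blot and seal the sites, and include animals with the same dose simply dripped onto the abdominal surface. Rats with cut phrenic nerves would also show which labelling arrives by other routes. Score cells by location too, since heavy labelling in the intermediolateral column points to autonomic pathways. The cervical phrenic motor column should remain identifiable either way.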